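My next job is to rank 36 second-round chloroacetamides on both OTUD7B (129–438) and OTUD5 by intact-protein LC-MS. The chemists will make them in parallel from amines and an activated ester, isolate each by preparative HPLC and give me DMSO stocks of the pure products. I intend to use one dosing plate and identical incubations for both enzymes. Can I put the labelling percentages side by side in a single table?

This pair of proteins makes me think about what will be in the wells. With crude chloroacetamide libraries quenched with hydroxylamine, OTUD7B loses its MS signal and OTUD5 does not. I know that as an observation from screening work, with no controlled comparison attached. With crude material I would run OTUD7B unquenched, and I couldn't line its numbers up against a quenched OTUD5 screen.

But my compounds will come off a preparative column as pure products. Each enzyme will meet only compound, DMSO and buffer. It makes no difference whether a quench damages the protein or merely hides it from the instrument, since my samples will contain none. Nor will there be leftover ester to add to the apparent labelling.

So the two enzymes really will receive the same treatment, and the straightforward comparison is the right one. I'll dose both from the one plate, incubate them together, and calculate adduct intensity as a percentage of total protein intensity. All 36 compounds will go into one table, with a column for each enzyme.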